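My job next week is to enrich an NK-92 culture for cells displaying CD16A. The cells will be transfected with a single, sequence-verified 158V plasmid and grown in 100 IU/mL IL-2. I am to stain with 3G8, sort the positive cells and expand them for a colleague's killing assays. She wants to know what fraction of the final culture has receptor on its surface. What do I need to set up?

CD16 staining on NK-92 transfectants makes me pause, because it can mislead when it is used to tell V from F. The V-specific antibody MEM154 stains these cells weakly even when they express V, so a 3G8-positive, MEM154-dim line can be wrongly called F.

Am I making any such call? I am not. There is one plasmid, its sequence is known, and the stain only has to find cells with surface CD16. That is a job 3G8 does well on these transfectants, so an ordinary sort will do.

1. I will let the cells recover from transfection and check their viability. I will grow untransfected NK-92 alongside them as my negative control.
2. I will titrate the fluorescent 3G8 on a small sample and choose the concentration that best separates positive cells from background.
3. On the day, I will prepare unstained, isotype and compensation controls, and stain the untransfected cells with 3G8 too.
4. I will stain the main sample in cold, sterile, azide-free buffer, protected from light. Then I will wash it, add a viability dye and filter out clumps.
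5. I will gate on intact, single, live cells and place the CD16 gate above the untransfected background.
6. I will collect the positive cells into complete medium, rerun a small aliquot to check purity, and return the rest to their usual IL-2 concentration.
7. After expansion, I will stain with 3G8 again, since transfected cultures can lose expression. The figure my colleague needs is the number of 3G8-positive live single cells divided by all live single cells, multiplied by 100.

If that percentage is too low for her assays, I can sort a second time. Nothing here calls for a variant-specific antibody or further typing. I will book the sorter and go ahead with 3G8 as planned.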